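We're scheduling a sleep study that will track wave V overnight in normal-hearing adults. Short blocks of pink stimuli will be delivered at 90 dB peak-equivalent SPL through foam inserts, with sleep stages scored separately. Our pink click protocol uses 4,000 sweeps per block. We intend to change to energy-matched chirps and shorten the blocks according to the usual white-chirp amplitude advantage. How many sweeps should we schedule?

Best answer: Your schedule spends a saving that belongs to a different mixture of inputs. Adjusting arrival times can improve agreement between sites while spoiling it among inputs to the same site, and the mixture determines how those effects balance. A gain measured with one mixture may not transfer to another.

Your mixture is rich in low frequencies, which at this level excite the basal cochlea along with its usual high ones. Expect less enlargement than you're budgeting for. The shortened blocks would be too noisy, and real changes between sleep stages could go undetected.

The chirp's realignment comes with a drop in basal output, probably because those two kinds of excitation cease to overlap in time. Going from white to pink makes the drop steeper and buys no greater percentage improvement at the apex. Even wave V keeps only a modest advantage, whose size isn't well established.

Before fixing the timetable, record your actual pink click and chirp in a few sleepers, at the planned level and rate. Divide chirp wave-V amplitude by click amplitude. With equal background noise, you need 4,000 divided by the square of that ratio, so a ratio of 1.1, for example, would still require about 3,300 sweeps. Keep the full blocks until you have your own ratio.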